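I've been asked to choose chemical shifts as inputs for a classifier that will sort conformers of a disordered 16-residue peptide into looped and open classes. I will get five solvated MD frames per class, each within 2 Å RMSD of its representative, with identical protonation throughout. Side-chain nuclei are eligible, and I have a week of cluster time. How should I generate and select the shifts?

Ordinarily I'd worry that each class is a jumble of unrelated shapes, but the RMSD limit takes care of that. It says nothing about the surroundings, though, which are caught in a different passing arrangement in every frame. With so few examples, an incidental variable like that spreads out the members of a class. I can live with being wrong by the same amount everywhere, because the classes stay just as far apart. Being wrong by a different amount each time makes them overlap.

So if I carry the MD waters into DFT, my features may mostly describe where those waters happened to be. I could throw out most of the useful shifts, especially in the side chains.

I'll use continuum solvent only, and tolerate the underestimated amide proton shifts. That means PM7 relaxation in a frozen shell, deleting the waters, then GIAO with COSMO at ε = 78.4. Before that I'll run UCBShift-X and PPM, which may separate the classes as well or better, though for fewer nuclei. Atom type gives me no shortcut, so I'll test everything and retain features whose class means lie over 3.29 pooled standard deviations apart. Since not every lab sees the same cost from explicit water, I'll also run three residues with waters within 4 Å, and see whether the classes really broaden.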